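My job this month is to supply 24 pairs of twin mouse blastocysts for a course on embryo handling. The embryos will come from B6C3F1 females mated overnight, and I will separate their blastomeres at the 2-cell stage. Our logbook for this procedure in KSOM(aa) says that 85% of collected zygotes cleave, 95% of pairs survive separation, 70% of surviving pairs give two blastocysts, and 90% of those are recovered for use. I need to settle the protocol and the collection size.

Can I trust the logbook? The case where I would not is splitting parthenotes. Their separated blastomeres can largely fail in KSOM(aa), even though it supports whole parthenotes and halves of fertilized embryos. That has been seen in only one laboratory, but it would be enough to make me start with a single-step human IVF medium and compare media before choosing numbers.

My embryos come from matings, though. They are fertilized, and the logbook covers the same material handled in the same way. KSOM(aa) is adequate for getting blastocysts from these halves. They may contain fewer cells than they would in a clinical medium, but the course only needs blastocysts to handle. I will keep the usual medium and use our recorded rates.

1. I calculate the overall yield as 0.85 × 0.95 × 0.70 × 0.90, or about 0.51 usable pairs per zygote. For 24 pairs that means 48 zygotes, and I will collect about 60 to cover a weaker batch.
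2. I equilibrate the KSOM(aa) in our usual dishes and incubator, keeping the conditions under which the logbook rates were obtained.
3. I collect zygotes from plugged females, confirm two pronuclei, and watch for first cleavage.
4. Within five hours of cleavage, I remove each zona and gently separate the blastomeres, noting any pair that loses a cell.
5. I place each blastomere in its own well and label the wells so that sisters can be matched later.
6. I culture them at 37°C for 72 hours, then record whether each pair has given two, one or no blastocysts.
7. I hand over the complete pairs and add the counts to the logbook.

Nothing here calls for a media pilot, so I can schedule the matings by counting back from the course date.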